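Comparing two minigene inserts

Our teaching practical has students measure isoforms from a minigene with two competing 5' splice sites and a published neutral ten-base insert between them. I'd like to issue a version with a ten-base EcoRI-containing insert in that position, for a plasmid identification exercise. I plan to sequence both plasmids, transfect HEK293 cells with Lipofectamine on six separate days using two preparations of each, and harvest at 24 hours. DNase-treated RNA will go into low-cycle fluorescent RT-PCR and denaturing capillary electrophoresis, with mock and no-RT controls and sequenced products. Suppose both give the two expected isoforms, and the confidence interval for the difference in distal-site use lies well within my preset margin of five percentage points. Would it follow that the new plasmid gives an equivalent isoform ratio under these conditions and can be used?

Ten bases is enough to hold a binding site for a splicing regulator, so I would not assume an EcoRI-containing insert is neutral. It could create an enhancer or silencer, including across its junctions, or introduce a stop codon that destabilizes the isoform retaining it. But the experiment measures the net result of all those effects, and the claim concerns only the isoform ratio. The spacing between splice sites is unchanged, and product sequencing would reveal a shifted junction.

Could the measurement squeeze a real difference toward zero? A PCR at plateau might, but low cycle numbers guard against that. The shorter isoform may amplify or inject somewhat better, yet corresponding products from the two plasmids have identical lengths, so that bias is shared. As a rough illustration, a 20% advantage turns true values of 50% and 55% into about 55% and 59%, leaving the gap almost intact. Denaturing electrophoresis removes heteroduplexes, while DNase and the no-RT controls address abundant plasmid DNA.

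I also wonder whether strong expression could swamp a scarce splicing factor and conceal an effect of the insert. Transfected cells may make thousands of minigene transcripts, so that is possible. It would matter for a claim about an endogenous gene or much lower expression, but these transfection conditions are the ones of interest. Likewise, overwhelming use of one site could hide a change in its strength, but both isoforms are seen, and the ratio itself is what students need to reproduce.

Finally, this is more than a failure to find a significant difference. An interval well inside a preset margin is positive evidence of equivalence, and six days with two preparations of each plasmid cover the likely practical variation.

I would go ahead as planned. With those results, I would be confident that the new plasmid gives an equivalent ratio, within five percentage points, in HEK293 cells at 24 hours, and that the risk of it changing the practical's outcome is low.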